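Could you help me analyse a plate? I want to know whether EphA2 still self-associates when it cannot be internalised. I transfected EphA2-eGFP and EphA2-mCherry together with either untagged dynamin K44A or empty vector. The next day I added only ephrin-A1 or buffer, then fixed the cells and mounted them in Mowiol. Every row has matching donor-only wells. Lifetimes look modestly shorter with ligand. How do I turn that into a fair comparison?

You can use the normal donor-referenced calculation. The time to distrust it is when cells have received a fluorescent inhibitor such as dynasore, which can linger in mounted samples and contribute light that passes for FRET. Your block comes from an untagged protein, which adds no fluorescence in either channel, so that concern does not apply.

Start by viewing the raw images, then apply the same masking and fitting settings throughout. For each condition, calculate E = 1 − τDA/τD, using the lifetime of cells with both tags as τDA and the matching donor-only lifetime as τD. Keep each calculation within its row, because the baseline may drift across a plate.

Next, subtract the buffer efficiency from the ephrin efficiency, separately for K44A and empty vector. Compare those increases across independent transfections, using cells with similar acceptor expression.

Lastly, check that K44A cells lack ligand-induced EphA2 vesicles. If uptake is blocked and the increase in FRET remains, your data support self-association without internalisation.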